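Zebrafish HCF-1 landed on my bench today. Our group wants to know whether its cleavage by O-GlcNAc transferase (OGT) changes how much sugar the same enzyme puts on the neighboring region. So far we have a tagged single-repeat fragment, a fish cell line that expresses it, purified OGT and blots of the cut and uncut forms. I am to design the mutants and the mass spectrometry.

The choice that matters most is how I stop the cut. In human HCF-1, the cleavage-site glutamate loosens binding to cofactor-loaded OGT. Even glutamine or aspartate there leaves a tight, uncleavable site and lowers upstream glycosylation, probably by tying up the enzyme. I could mistake that for a need for cleavage. I should keep OGT off the repeat altogether.

1. I will align the fish and human repeats and change the threonines matching positions 17, 19, 21 and 22 to alanine, leaving glutamate 10. This docking mutant is my main control.

2. I will delete the repeat in a second construct. A glutamate-to-glutamine version will serve only to look for trapping.

3. Before ordering, I will check tryptic coverage upstream. If that serine- and threonine-rich stretch needs added lysines, every construct gets them, and I will verify that cleavage and overall glycosylation are unaffected.

4. I will confirm that the mutants stay uncut and compare their OGT binding with UDP-GlcNAc present, because UDP or no cofactor would hide the tighter grip. I must also test whether the fish upstream region binds OGT alone. If it relies on the repeat, my docking mutant cannot isolate cleavage.

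5. I will run the wild-type precursor, its product and each mutant separately by LC-MS/MS. For one shared upstream peptide, I will divide each glycoform's signal by the total for all forms, unmodified included.

6. Matching distributions in the docking mutant, deletion, precursor and product would mean cleavage has little effect. A drop in the glutamine mutant alone would be an artifact. A shift in both the docking mutant and deletion could mean lost cleavage or lost recruitment.

Support for trapping is limited and comes from human fragments, so in fish I will treat it as a possibility and judge any drop against independent transfections.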